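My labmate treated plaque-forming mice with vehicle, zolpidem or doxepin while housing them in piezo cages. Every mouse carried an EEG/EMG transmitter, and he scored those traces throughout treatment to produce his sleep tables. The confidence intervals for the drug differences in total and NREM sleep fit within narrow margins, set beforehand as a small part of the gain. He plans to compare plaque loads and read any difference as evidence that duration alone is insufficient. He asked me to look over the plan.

Compare plaque load directly between the two drug groups, as planned, and report the difference with its confidence interval. The sleep match is sound enough to support that analysis.

Matching becomes doubtful when sleep totals are inferred from stillness and breathing. A sedative such as doxepin can then make quiet waking count as sleep, inflating one group's total more than another's. Here the totals came from EEG/EMG in the treated animals themselves, and those signals distinguish quiet waking from sleep. The cage sensors contributed nothing to the tables, so there is no piezo bias to subtract and no reason to add a validation cohort.

He should show each drug against vehicle as usual and present the sleep intervals beside the plaque analysis. If plaque load clearly differs between the drugs, he can conclude that time asleep does not by itself account for the difference. His proposed wording is appropriate, since it leaves room for differences in sleep depth as well as actions unrelated to sleep. I told him to go ahead.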